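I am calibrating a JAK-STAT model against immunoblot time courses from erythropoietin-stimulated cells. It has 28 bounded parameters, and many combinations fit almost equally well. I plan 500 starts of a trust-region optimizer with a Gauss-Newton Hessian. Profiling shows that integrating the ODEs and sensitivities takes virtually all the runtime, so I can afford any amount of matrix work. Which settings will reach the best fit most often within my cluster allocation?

Choose the two-dimensional subspace solver. Cheap matrix work makes solving the whole subproblem exactly tempting, but that usually buys fewer successful starts per gradient evaluation. Your Hessian is approximate, and a fully optimized step is probably more exposed to its mistakes. Moving to BFGS or SR1 does not remove this problem.

With the bound-scaled gradient ĝ and Hessian H, get the Newton direction −H⁺ĝ through SVD-based least squares. Should H be indefinite, take the eigenvector with the most negative eigenvalue instead. Orthonormalize your direction and ĝ to make Q, minimize ĝᵀQq + ½qᵀQᵀHQq with ‖q‖ no larger than the trust radius, and scale Qq back to your parameters. Keep the bounds biologically reasonable, as loosening them generally hurts.

Not every lab sees the same ranking, so spend a little of your allocation running both solvers on the same starting points. Call a run successful if it finishes within two negative log-likelihood units of the best from either solver. Compare both raw successes and successes per gradient evaluation, and go exact only if it is clearly ahead.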